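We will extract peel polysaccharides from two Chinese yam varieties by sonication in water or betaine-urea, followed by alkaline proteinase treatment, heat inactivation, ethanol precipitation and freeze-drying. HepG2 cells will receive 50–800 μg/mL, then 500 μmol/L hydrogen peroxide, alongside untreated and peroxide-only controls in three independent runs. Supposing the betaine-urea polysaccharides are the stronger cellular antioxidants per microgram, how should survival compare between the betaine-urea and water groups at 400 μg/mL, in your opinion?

Hydrogen peroxide at 500 μmol/L commonly causes partial loss of HepG2 viability, with the extent depending on cell density and exposure time. That leaves room for an antioxidant pretreatment to improve survival, and your untreated and peroxide-only controls will define the available range. Because both extracts are dosed at the same mass concentration, a higher extraction yield gives neither an advantage. What counts is activity per microgram.

Solvent carryover deserves a moment's thought, since only one preparation contacts betaine and urea, and betaine can itself protect cells. However, both are small molecules that mostly stay in the aqueous ethanol when the polysaccharides precipitate. Even if they made up a generous 5% of the dried powder, a 400 μg/mL dose would deliver only 20 μg/mL, or roughly 0.2–0.3 mmol/L. That is far below normal blood urea and below the millimolar betaine concentrations generally used to protect cultured cells, so it is unlikely to create or reverse a difference.

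The comparison should be made within each yam variety, with survival normalised to the untreated control in each run and the three runs treated as the replicates. The size of the gap cannot be predicted from the information given, but its direction follows from your supposition. At 400 μg/mL, survival should be higher in the betaine-urea groups than in the corresponding water groups, lying further above the peroxide-only control and closer to the untreated cells.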